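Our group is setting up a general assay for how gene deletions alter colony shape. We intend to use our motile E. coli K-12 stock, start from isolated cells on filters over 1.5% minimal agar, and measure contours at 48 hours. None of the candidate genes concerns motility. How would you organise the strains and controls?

I would default to a ΔfliC parent, as both the control and the background for every deletion. Firm agar is no assurance against flagellar effects on filters. A motile K-12 strain is known to form asymmetric colonies there, and removing its flagellin makes them symmetric and repeatable. Irregular controls can obscure your phenotypes.

Your stock may behave differently, so assess roundness and size in about 20 colonies at 24 and 48 hours. Keep it if they are uniformly round. Otherwise, grow matched ΔfliC colonies alongside, and switch if they are rounder and vary less.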